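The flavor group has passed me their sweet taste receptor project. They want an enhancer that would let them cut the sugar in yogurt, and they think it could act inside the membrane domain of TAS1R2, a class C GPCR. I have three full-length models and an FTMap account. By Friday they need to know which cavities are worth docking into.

I need a selection rule before I look at any counts. Demanding 16 clusters, as for a soluble protein, could lose the right cavity, because interior GPCR pockets with only 7 to 13 can bind potent modulators. I will go by position in each model's ranking.

I'll extract the seven-helix domain, repair side chains, and run FTSite alongside FTMap. A top-three place from either program, in any model, keeps a pocket. For the rest, I'll combine counts from hot spots within about 5 Å in the same cavity and see whether that lifts them into the top three, though the evidence for doing so is slim. Overlaying lipids from related structures should expose lipid sites.

Class C worries me, since its deep pockets can come fourth to sixth in FTMap. I'll map metabotropic glutamate receptors with their modulators removed, see which ranks land within 5 Å of them, and loosen my limit accordingly.

Friday's note must say that these are unproven candidates, that models may conceal pockets, and that I can't judge membrane-facing sites.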